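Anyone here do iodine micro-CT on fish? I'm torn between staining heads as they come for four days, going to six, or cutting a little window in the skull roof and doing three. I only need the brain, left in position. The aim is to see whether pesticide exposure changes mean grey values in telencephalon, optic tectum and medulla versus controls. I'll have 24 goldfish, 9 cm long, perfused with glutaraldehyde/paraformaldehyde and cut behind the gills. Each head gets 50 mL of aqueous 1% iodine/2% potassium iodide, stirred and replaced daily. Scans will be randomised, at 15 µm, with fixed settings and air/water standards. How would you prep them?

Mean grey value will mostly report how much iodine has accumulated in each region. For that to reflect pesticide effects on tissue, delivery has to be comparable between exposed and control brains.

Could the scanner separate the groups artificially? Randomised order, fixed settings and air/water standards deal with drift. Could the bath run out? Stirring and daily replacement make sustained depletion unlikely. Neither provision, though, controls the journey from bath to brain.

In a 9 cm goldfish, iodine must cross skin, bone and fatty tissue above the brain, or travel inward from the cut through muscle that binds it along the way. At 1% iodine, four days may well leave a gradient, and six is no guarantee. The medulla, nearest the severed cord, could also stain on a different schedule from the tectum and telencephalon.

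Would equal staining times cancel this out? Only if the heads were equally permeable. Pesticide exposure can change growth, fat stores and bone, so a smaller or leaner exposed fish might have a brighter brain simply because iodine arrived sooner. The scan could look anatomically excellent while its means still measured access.

Does that justify opening the skull? Only a trial can fix the time needed, but as an empirical starting point, about four days of daily changes can stain a brain this size with the braincase closed. That also avoids cutting just above the tectum.

There is a separate hazard that could not be worked out from this protocol and has only emerged experimentally. The lenses can absorb so much iodine that they harden the beam, and brain near the eyes may then appear darker than it should. This rests on limited observation, with no measured size for the error. Still, calibration against air and water would not remove it, and only the brain is wanted.

Take out both lenses before staining, through small incisions where cornea meets sclera, cutting their attachments and leaving the eye cups so that the optic nerves are not pulled. Keep the skull closed and plan on four days. Scan a spare head at each stain change first, checking for streaks around the orbits and extending the common staining time if the slowest region still has a dim centre.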